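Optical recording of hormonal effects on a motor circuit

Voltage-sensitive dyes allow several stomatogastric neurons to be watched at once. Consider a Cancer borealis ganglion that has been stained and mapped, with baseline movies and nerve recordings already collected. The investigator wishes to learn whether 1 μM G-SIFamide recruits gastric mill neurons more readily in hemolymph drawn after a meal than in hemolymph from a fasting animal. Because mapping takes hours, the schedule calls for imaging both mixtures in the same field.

The two mixtures require separate ganglia, however costly the mapping. A single exposure to this peptide in hemolymph largely prevents it from starting the gastric mill rhythm again, even after hours of washing. The second movie would understate recruitment, and the loss could be mistaken for photodamage. Alternating the order only dilutes the feeding effect. Pyloric acceleration survives, so it cannot certify recovery.

Allocate each stained ganglion at random to one donor state. Apply hemolymph alone for 15 minutes, then the same hemolymph with fresh 1 μM peptide for 15 minutes, matching illumination and temperature between groups. Never locate responsive cells beforehand with 10 μM peptide in saline, which desensitizes the circuit too.

Keep the inferior cardiac neuron in view or record its nerve. Its bursts of one second or longer, with pyloric interruptions and coordinated gastric neuron firing, define the rhythm. The lateral and dorsal gastric neurons need not alternate. Omit the first minute, score four 200-second segments, and compare groups using one rhythmic fraction per ganglion.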